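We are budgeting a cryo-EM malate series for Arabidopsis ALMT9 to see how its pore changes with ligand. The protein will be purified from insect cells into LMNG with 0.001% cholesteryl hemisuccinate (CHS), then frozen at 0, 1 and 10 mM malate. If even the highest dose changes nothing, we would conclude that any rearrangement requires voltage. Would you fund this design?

I would change the purification first. Your roughly 20 µM CHS keeps its succinate groups in ALMT9's malate sites even at your top dose. Both ends of the series will give the same lipid-plugged classes, which cannot establish a need for voltage.

1. Exclude CHS at extraction and at every later stage. Use 2% dodecyl maltoside to solubilize, then switch to 0.005% LMNG.
2. Make just two samples, with 0 and 10 mM malate in the final buffer.
3. Spend the savings on more particles, since fewer than a third will be unplugged even in malate.
4. Apply symmetry expansion and classify several times without alignment. Select on pore and fenestration contents, because the backbone may barely differ.
5. Treat both datasets identically before linking a state to malate. Better processing may itself help reveal classes.

The malate sample should yield narrow and wide unplugged classes at zero voltage, although conduction still depends on voltage. Put the money into these two CHS-free datasets.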